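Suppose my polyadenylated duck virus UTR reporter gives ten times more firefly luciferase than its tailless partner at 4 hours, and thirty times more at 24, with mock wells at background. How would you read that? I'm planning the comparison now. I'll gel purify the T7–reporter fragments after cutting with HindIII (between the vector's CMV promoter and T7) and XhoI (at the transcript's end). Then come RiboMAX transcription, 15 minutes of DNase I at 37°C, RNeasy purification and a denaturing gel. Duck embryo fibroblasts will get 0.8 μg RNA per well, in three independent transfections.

I first wonder whether DNase leaves enough template to make luciferase inside the cells. Some DNA may survive, but HindIII separates the CMV promoter from the reporter, gel purification removes nearly all uncut plasmid, and fibroblasts have no T7 polymerase. Any remaining traces would have to rival 0.8 μg of RNA and strongly favour the tailed construct. That is implausible, especially by 4 hours.

What else do the steps do? XhoI leaves a 5′ overhang, which suits run-off transcription, and adds only a few bases to the transcript's end. RNeasy binds both long RNAs without selecting for tails, and the denaturing gel would expose unequal degradation. T7 transcription does leave 5′ triphosphates and some double-stranded RNA, which can trigger antiviral responses in duck cells. Both preparations share these, though, so I would expect lower overall expression rather than a tenfold difference.

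I would read the result as the poly(A) tail really increasing expression from this viral UTR reporter. The early tenfold advantage fits better translation, and the widening to thirtyfold suggests that the tailed RNA also stays functional longer, provided the tailless signal remains above background. Luciferase alone cannot separate those contributions, so apportioning them would require measuring reporter RNA over time.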